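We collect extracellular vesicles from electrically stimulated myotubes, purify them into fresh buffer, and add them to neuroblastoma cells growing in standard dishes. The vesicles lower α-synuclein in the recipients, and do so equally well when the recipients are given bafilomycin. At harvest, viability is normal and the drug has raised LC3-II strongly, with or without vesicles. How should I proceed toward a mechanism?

Use the usual inhibitor comparison. Bafilomycin needs extra validation when the treated cells are themselves electrically stimulated, because stimulation can wipe out the signs of the block. Your current passed only through the donor cultures. Neither the recipients nor the drug encountered it, and LC3-II remained high at harvest.

Calculate the fractional α-synuclein loss caused by vesicles under vehicle and under bafilomycin, each against its own vesicle-free control. If the losses match across independent replicates, report that this argues against autophagic clearance, and move on to synthesis, secretion, and proteasomal degradation.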